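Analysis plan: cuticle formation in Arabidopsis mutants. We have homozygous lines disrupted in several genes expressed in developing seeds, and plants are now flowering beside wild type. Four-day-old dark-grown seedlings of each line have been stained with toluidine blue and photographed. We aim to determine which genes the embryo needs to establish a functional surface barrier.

Base each call on staining dissected embryos that fill the seed but have not dried. Seedlings can leak despite having had a sound embryonic barrier, possibly because rapid elongation strains a weak cuticle.

Set the harvest age by staining a wild-type developmental series. Dye exclusion begins only around mid torpedo, well after the cuticle looks continuous, so earlier harvests hide differences. Tag opening flowers, collect siliques of equal age, and verify that mutants have reached the same stage, since delay alone can mimic leakage.

Transfer uninjured embryos to baskets, immerse for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and rinse five times in tap water. Photograph them with undyed controls. Score the frequency and extent of staining across many embryos, keeping malformed ones separate. If wild type stains appreciably, revisit staging and handling first.

Leakage in both embryos and seedlings will support an embryonic defect in excluding this dye. Leakage confined to seedlings will be reported as probable later failure.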